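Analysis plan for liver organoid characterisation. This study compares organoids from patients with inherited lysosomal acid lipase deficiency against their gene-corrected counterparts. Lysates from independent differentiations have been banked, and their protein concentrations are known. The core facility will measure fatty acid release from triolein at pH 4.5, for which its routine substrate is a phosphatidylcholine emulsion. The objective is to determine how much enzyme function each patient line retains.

A simple patient-to-corrected ratio on the routine substrate could make a severe defect appear mild. Phosphatidylcholine (PC) alone supports lysosomal acid lipase (LAL) poorly, while other acid lipases can remain active.

The primary assay will therefore supply negatively charged lipids, using 300 µM triolein, 45 µM PC/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. The outcome will be the vehicle rate minus the rate with 20 µM Lalistat 2, at constant detergent concentration. Resistant activity will be tabulated separately in absolute units.

Because evidence for masking is sparse and drawn from mouse liver, a pilot will test the same lysates on this emulsion and on 45 µM PC alone. We will check that charged lipids widen the patient-to-corrected gap and that 20 µM orlistat removes most hydrolysis. Subsequent PC-only assays will address the other lipases exclusively.

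The pilot difference Δ and SD for the primary outcome will set the differentiations per line at approximately 16(SD/Δ)² + 1, giving 80% power.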